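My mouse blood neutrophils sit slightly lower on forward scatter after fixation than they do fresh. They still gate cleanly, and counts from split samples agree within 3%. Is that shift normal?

Yes, that's normal. Formaldehyde fixation slightly changes cell size and refractive index, which commonly lowers forward scatter. With clean gating and counts agreeing within 3%, there is nothing to correct.

Set your scatter gate on fixed cells, keep the fixative concentration and time consistent, and carry on as you are.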